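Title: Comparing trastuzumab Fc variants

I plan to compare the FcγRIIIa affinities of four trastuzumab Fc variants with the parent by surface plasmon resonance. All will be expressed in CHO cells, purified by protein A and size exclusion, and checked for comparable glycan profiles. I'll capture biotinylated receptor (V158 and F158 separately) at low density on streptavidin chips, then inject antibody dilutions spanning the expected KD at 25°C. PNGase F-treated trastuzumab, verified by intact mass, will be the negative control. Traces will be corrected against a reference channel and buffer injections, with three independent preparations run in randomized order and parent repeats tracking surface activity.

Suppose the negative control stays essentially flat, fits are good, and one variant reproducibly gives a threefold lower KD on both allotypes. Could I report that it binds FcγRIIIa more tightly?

Let's ask what could produce a threefold lower KD without the variant really binding more tightly. The strongest candidate is fucosylation. Antibodies lacking core fucose bind FcγRIIIa much better, by roughly tenfold or more, so a preparation enriched in those forms could flatter an ordinary variant. Here, though, all the antibodies come from CHO cells, their glycan profiles are checked for comparability, and the effect repeats across independent preparations. A fucose difference large enough to explain the shift should be visible in those profiles.

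Avidity comes next, since aggregates can bridge neighboring receptors and dissociate slowly. Size exclusion removes most of that material, and low receptor density limits bridging by whatever remains. A monomeric IgG engages one FcγRIIIa through its Fc, so flowing antibody over captured receptor should give a one-to-one interaction despite the two Fab arms. Low density also reduces mass transport limitation and rebinding, and the good fits are consistent with that picture.

Could we be measuring something other than receptor binding? Reference and buffer corrections handle bulk refractive index changes and drift, while the flat, verified deglycosylated control argues against trastuzumab sticking to the surface. PNGase F also converts Asn297 to aspartate, but that does not matter for a control whose only job is to lack binding. Receptor decay would show in the parent repeats, and randomized order keeps it from favoring one variant. Concentration errors would feed directly into KD, but a few Fc substitutions are very unlikely to cause a threefold error in three purified preparations. Finally, agreement between V158 and F158 shows that the gain is not confined to one allotype.

I would go ahead as planned and report that the variant binds both FcγRIIIa allotypes about threefold more tightly than the parent, as measured by surface plasmon resonance at 25°C. The risk that an artifact explains this result looks low, and I am quite confident in it as a statement about binding affinity.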